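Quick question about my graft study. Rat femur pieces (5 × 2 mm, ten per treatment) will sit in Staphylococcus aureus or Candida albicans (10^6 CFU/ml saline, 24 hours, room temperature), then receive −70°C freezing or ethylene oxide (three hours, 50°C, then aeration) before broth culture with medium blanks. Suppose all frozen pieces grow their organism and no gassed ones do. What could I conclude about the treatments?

A negative culture means something only if the piece carried live organisms beforehand. Saline offers little nourishment, and a day at room temperature could reduce viability, while draining and transfer remove loosely attached cells. However, both organisms tolerate these conditions well, and bone provides pores and residual protein. More decisively, every frozen piece grew its organism after the same soak. Freezing cannot add those organisms, so these pieces show that loading and recovery worked. Failed inoculation would have to affect every gassed piece and no frozen one, which is implausible.

The gas could also do something besides kill. Bone can retain ethylene oxide, and chloride from the saline can convert some into ethylene chlorohydrin, so residues might suppress survivors in culture. Medium blanks would not detect that. However, these are small pieces, aerated and then diluted in a much larger volume of broth. Residues would have to prevent all growth of both a bacterium and a yeast throughout incubation, which is much less likely than killing by three hours of gas exposure. Adding a small inoculum to broth containing gassed, uninoculated bone would settle this if formal validation were needed.

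The handling has other effects too. Warming to 50°C and drying may contribute to killing, but they belong to the treatment being tested. Dried salt and marrow protein can shield microbes from gas, but that would produce positive cultures, and none occurred.

The supported conclusion is that freezing at −70°C does not sterilize these grafts, whereas the ethylene oxide cycle eliminated recoverable S. aureus and C. albicans under the tested conditions. Freezing may still have reduced their numbers, since broth culture records only growth or no growth. The result does not establish a sterility assurance level or extend to spores, viruses or larger grafts.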